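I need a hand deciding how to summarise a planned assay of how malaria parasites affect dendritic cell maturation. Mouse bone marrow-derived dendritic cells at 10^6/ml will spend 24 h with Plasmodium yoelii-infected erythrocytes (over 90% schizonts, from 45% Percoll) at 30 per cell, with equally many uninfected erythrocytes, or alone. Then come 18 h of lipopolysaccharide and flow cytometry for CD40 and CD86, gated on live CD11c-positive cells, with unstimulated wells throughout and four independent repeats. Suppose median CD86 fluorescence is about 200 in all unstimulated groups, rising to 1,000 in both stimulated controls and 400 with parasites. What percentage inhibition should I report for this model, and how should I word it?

I picture a dendritic cell as erythrocytes settle around it. Within hours it is engulfing them and encountering haemozoin and material from deteriorating schizonts. After a day, LPS arrives. Has it already matured, or started dying? Earlier activation could leave it refractory, but parasite-only cells remain at 200, giving no sign of that. Death could lower CD86, but the live gate excludes dead cells, and explaining this drop would take extensive injury or selective loss. I would report viable recovery alongside fluorescence.

Could it simply be hungry? It shares each millilitre with 30 million infected erythrocytes, which consume more glucose than uninfected ones. However, these are end-stage parasites that reinvade poorly in culture, so their demand should fade. Starvation severe enough to remove most of the response seems unlikely, although glucose and pH at LPS addition would help if I later wanted to claim a specific mechanism.

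By staining time, I expect a living cell that has had ample opportunity to respond. Its counterpart given uninfected erythrocytes responds fully, so crowding is no explanation. Because 200 is present without stimulation, I compare the induced increases, 800 in controls and 200 with parasites.

I would report 75% inhibition, from 100 × (1 − 200/800), calculated within each repeat against matched unstimulated wells. My wording would be: “Pre-exposure to P. yoelii-infected erythrocytes (30:1, 24 h) reduced LPS-induced CD86 upregulation on live CD11c-positive bone marrow-derived dendritic cells by 75% relative to uninfected erythrocytes.” The 60% figure describes total fluorescence, and CD40 needs its own calculation.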